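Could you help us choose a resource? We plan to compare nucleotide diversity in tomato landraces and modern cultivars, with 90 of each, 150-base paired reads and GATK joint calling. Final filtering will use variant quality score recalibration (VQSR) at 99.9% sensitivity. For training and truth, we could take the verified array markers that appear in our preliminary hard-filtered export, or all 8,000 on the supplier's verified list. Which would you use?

Your lists differ in what earns a place on them. One requires only that an example be real, while the other also requires that your own experiment measured it well. When a threshold is tuned to recover almost every known positive, the most poorly measured positives set it, and errors that look no worse get through beside them.

Your known positives are the array markers, and VQSR judges them by your read annotations. A true SNP in a badly mapped region probably teaches the model that bad mapping is acceptable. The tranche also allows only about eight of the 8,000 to be lost, so the cutoff drops to accommodate the rest. I would expect many extra SNPs, a good share of them probably false. They would inflate diversity in both groups and could make the proportional loss during breeding look smaller than it is, although the evidence that such extras are false is indirect.

Take the shorter list, because verified markers should pass hard filters in your own callset before serving as truth. Make sure that the export comes from these same joint calls and excludes records with QD < 2, FS > 60, MQ < 40 or SOR > 3. Check that those limits suit your distributions, and count the markers left. Supply them as both training and truth with a prior of about 13. Don't keep the supplier's list as an additional truth set, since it would pull the cutoff down again. Finally, run the recalibration on the raw calls, using the export only to choose markers.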